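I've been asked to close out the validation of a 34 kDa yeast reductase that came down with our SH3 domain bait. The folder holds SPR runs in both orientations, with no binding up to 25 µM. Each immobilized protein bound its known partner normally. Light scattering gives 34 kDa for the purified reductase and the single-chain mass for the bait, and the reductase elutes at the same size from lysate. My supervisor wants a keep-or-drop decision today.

A positive pull-down followed by flat sensorgrams often arises because beads collect indirect partners and sticky bystanders, while SPR with purified proteins asks only about direct contact. It can also arise when the candidate is a noncovalent homodimer. The bait may catch free subunits in lysate through a surface that the purified dimer buries. In that situation I would split the immobilized dimer with a short acid pulse, check that its signal halved, and reinject bait before deciding.

This reductase, though, has a 34 kDa chain and weighs 34 kDa in solution. It is already a monomer, as it appears to be in lysate, and the bait is monomeric too. There is no partner subunit to remove, so acid would only risk damaging the surface.

The ordinary reading applies. Both surfaces were active, both orientations were tested, and the concentration range was reasonable. I'll drop it from the list of direct partners and record that no direct binding was detected up to 25 µM under these conditions.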